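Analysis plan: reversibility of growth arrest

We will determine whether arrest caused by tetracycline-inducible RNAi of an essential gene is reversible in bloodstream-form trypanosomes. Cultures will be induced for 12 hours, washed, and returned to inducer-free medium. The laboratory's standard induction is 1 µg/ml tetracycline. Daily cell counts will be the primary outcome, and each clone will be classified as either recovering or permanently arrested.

We will first titrate doxycycline (0, 0.03, 0.1, 0.3, 1 and 3 ng/ml) against standard induction. The range centres on 300 pg/ml, which fully arrests one VSG RNAi line yet allows regrowth after washing; our clones may differ. Half of each culture will be washed at 12 hours, and both halves followed for at least three days. Since counts cannot distinguish permanent arrest from continuing knockdown, we will also measure target mRNA. We will analyse the lowest dose maintaining full arrest unwashed, assigning permanence only where washing demonstrably ended induction.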